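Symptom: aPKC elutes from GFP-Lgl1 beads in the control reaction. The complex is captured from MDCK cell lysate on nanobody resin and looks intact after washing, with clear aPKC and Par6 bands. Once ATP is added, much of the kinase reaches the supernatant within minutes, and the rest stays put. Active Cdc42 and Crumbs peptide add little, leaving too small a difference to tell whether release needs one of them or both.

Likely cause: The washes removed ADP from the stalled kinase. Intact protein bands say nothing about the nucleotide pocket. Once it is empty, ATP enters without waiting for ADP to depart, bypassing the step the regulators appear to control. Reload ADP before searching for a lost protein.

Remedy:

1. Transfer the washed resin into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP and half without. This is the decisive step. Try longer incubations until ATP-only release reaches its minimum, and never follow loading with a nucleotide-free wash.
3. Give portions of each half buffer, 100 µM ATP, regulators, or ATP with regulators. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide, and also test each regulator separately. Match the ADP-to-ATP ratio among loaded reactions receiving ATP, because the nucleotides compete.
4. Hold at 16 °C and sample from zero to 15 minutes. Warmer, longer incubations can allow release by regulators alone.
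5. Divide retained aPKC by bound Lgl1, then by the starting ratio. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction. For unloaded resin, 1 − P approximates the share of empty kinase.
6. Replace ATP with AMP-PNP to ask whether binding without hydrolysis suffices. Expect it not to release this complex.

Interpretation: Loading should shrink the early drop, and ATP with both regulators should restore release. That supports regulated, ATP-dependent disassembly of the ADP-loaded complex. The exchange mechanism is inferred from limited bead data, so confirm it by measuring ADP dissociation. If loading makes no difference, investigate missing partners, membranes or phosphatases.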